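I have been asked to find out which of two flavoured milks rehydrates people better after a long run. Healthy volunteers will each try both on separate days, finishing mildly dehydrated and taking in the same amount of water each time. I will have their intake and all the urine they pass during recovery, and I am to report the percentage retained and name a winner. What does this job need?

A quick calculation of (intake − urine)/intake would credit water lost in stool as retained, and could crown the wrong drink. After prolonged running these milks are partly malabsorbed and sometimes cause diarrhoea, even without known lactose intolerance. So I will log every bowel movement during urine collection, with its consistency and approximate mass, entering zero for none. If the lower-urine drink's extra stool is small beside its urine saving, its win stands. If the two are comparable, I will report the ranking as unresolved unless I can measure and subtract stool water.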